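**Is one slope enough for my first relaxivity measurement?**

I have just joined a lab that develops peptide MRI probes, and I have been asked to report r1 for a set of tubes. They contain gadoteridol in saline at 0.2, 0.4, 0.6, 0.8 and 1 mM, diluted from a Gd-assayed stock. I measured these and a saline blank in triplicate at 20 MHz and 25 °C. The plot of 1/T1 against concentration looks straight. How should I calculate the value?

**Best answer**

Most people would fit a straight line and report its slope, and that is correct here. Convert T1 to seconds and fit 1/T1 = intercept + r1 × c, with c in mM Gd. The slope is your relaxivity in mM⁻¹ s⁻¹.

A single slope can mislead when a chelate is attached to something that self-associates, as some peptides appear to do. The assemblies tumble slowly, so r1 grows with concentration, and you have to calculate it sample by sample over about two decades. Your tubes contain gadoteridol, a small, very water-soluble chelate with no peptide attached. It does not appreciably associate in saline at these concentrations, so its tumbling is the same throughout your series and you need no extra dilutions.

Make the usual checks that the residuals show no pattern and that the intercept agrees with the saline rate. Then report the slope and its confidence interval, along with the medium, frequency, temperature and uncertainty of the stock assay.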